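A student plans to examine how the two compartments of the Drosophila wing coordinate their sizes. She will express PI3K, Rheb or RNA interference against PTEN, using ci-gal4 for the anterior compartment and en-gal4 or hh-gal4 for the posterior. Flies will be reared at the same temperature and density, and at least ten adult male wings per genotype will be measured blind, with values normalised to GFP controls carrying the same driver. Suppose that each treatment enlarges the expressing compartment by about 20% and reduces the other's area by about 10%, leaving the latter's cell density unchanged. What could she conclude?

Let's look at the compartment that doesn't express the transgene. It loses 10% of its area at unchanged cell density, so it has about 10% fewer cells. Three manipulations, working in both directions against matched driver controls, make a construct or driver quirk unlikely.

Could this happen only because expression stops at a compartment boundary? That would limit extrapolation to arbitrary patches of overgrowth, but our question concerns compartments, so these are the appropriate drivers. Lineage restriction also keeps cells from simply crossing sides, and leaky expression of these growth promoters should enlarge the neighbour.

We might also wonder about a body-wide effect, since the drivers act outside the wing. A 10% area loss is only about 5% in length, so a systemic contribution is possible. That would change the route of the effect, but it would still be non-autonomous. Measuring a body-size reference would help before calling the signal local.

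She could conclude that raising PI3K/TOR activity in either compartment's expression domain enlarges that compartment and non-autonomously reduces the other's size through cell number. This supports coupling between their growth, though it doesn't distinguish reduced proliferation from increased death, identify the signal, or show that total wing area is held constant.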